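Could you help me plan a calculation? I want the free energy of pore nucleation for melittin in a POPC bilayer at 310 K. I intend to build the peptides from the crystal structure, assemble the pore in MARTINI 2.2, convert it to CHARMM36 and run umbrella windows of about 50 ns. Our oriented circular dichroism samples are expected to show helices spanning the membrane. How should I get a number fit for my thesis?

A single profile would look converged while hiding its dependence on your secondary structure assignment. Windows that short don't erase the starting structures, and the crystal's kinked assignment comes out roughly 25 kJ/mol above a continuous helix in cholesterol-free POPC. If your spectra indicate spanning helices, make the continuous helix your default, without assuming its lower value is right. Labs differ on this effect, so check it by preparing both assignments identically and computing three independent profiles for each. Use the helix if they agree within replica error, and otherwise report both as dependent on preparation.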